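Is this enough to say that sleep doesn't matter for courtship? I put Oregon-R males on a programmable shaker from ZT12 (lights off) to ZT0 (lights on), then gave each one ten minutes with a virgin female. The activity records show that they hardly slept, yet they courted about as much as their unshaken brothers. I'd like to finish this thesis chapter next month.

Shaking overnight and testing at dawn is the standard first attempt, but that schedule tends to leave courtship intact, so it cannot support your general claim. Timing and duration both count. Expect a reduction if you move the twelve hours to ZT16-ZT4, and a severe deficit after sixteen hours.

I would run three groups, all assayed about 30 minutes after ZT4:

- Leave one undisturbed.
- Shake one from ZT12 to ZT4 for 15 seconds each minute.
- Shake one from ZT20 to ZT4 for 30 seconds each minute.

Multiply the window by the fraction spent shaking and you get four hours for both treatments. If the short-window males court much more, the amount of shaking alone cannot explain the deficit. Shaking controls a day earlier is less useful, since they get a night to recover.

Check rebound sleep in parallel flies against the same hours before treatment, and make sure deprived males still walk. These schedules have little testing across strains, so try a small batch first. For now, write that you detected no deficit after ZT12-ZT0 deprivation.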